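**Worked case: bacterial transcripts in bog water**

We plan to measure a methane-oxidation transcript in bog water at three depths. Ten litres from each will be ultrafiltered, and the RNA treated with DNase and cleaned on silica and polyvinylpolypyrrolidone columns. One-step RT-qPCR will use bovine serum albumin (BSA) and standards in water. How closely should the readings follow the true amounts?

Concentrating a target also gathers its neighbours. If these hamper an enzyme, the sample underperforms while pure standards behave perfectly. Protease digestion of plasma suffers similarly: unidentified small solutes hold back cleavage, creating a trend easily blamed on the protein itself.

Here the neighbours are humic substances. We should suspect underestimates, and the most humic depth could falsely appear the least active.

The remedy has to be borrowed from RNA viruses in water concentrates, where BSA can leave inhibition almost untouched and T4 gene 32 protein can bring detection forward by 5–8 cycles. Support is slender and laboratories report mixed results, so its value for this transcript needs testing. Add it at 25 ng/µL, with 400 ng/µL non-acetylated BSA, to samples and standards. Run transcript spikes in each extract and in water, in triplicate, with and without the new protein. Allow for native RNA, keep the mix with less delay, and dilute or repurify any extract lagging by over two cycles.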